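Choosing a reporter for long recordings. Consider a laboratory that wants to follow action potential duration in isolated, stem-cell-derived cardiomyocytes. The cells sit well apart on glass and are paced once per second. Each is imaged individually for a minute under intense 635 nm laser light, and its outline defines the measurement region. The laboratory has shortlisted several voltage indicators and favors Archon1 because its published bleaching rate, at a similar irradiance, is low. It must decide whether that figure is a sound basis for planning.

Use the published bleaching rate to plan these recordings, and apply an ordinary baseline correction. Such figures transfer best when both the excitation and the source of the collected light resemble those of the original measurement.

They transfer poorly to wide-field tissue averages under a lamp or LED. There, Archon1 is weakly excited, other fluorescent material contributes, and the trace may sink by several percent within seconds. The cardiomyocytes, however, are measured singly under a strong red laser, so that objection does not apply.

Read the expected loss for one minute from the published curve, allowing a little extra time for focusing. Subtract a cell-free background from each trace and fit a slow baseline, F0, through the resting intervals between beats. Calculate (F − F0) / F0, discard beats distorted by contraction, and measure the time from the upstroke to the chosen level of repolarization. A routine comparison of early and late beats will show whether signal quality has held up. Archon1 is a reasonable choice for this work.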